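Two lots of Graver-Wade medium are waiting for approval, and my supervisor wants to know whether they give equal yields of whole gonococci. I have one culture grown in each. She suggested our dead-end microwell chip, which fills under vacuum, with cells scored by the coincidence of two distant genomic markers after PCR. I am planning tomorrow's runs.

Coincidence only identifies a cell if its markers stay together until it reaches a well. PCR mix can rupture gonococci, so even a rushed premix could make my yield comparison partly a comparison of fragility. I will dilute each culture in medium and load it alone, at about 0.1 cells per well, leaving room for reagents. Only then will I add the mix, followed directly by oil. Later rupture cannot separate the markers. Since nobody has given me a firm figure for the premixing loss, I will include a premixed control.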